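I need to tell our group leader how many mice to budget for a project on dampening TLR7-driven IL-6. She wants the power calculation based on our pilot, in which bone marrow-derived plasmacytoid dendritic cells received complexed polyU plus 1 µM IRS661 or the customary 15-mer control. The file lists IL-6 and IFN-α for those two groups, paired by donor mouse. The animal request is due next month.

Each number in this file is the cytokine released in response to everything in the well, including the control oligo. That 15-mer can induce IL-6 and IFN-α on its own and push polyU-driven IL-6 upward, even when polyU-driven IFN-α looks normal. The pilot difference may therefore combine real inhibition with stimulation of the reference. Sample size scales with the inverse square of the effect, so if the true difference were half as large, I would need roughly four times as many mice at the same variability.

Support for this concern comes from a single laboratory, and our two groups cannot test it. I need a better pilot first.

1. I will get a previously tested IRS661 scramble, or screen two. It needs the same 20 bases reordered on a full phosphorothioate backbone, with the 5′ inhibitory motif gone and no new CpGs or guanine runs.
2. I will match it to IRS661 at 1 µM and revalidate if the project needs more.
3. I will split independent cultures among vehicle, scramble and IRS661, each with medium, transfection reagent alone and complexed polyU, and assay both cytokines throughout.
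4. I will require baseline output from the scramble without polyU and a stimulated scramble-to-vehicle ratio near one, with uncertainty well below our target effect. Stimulation means replacing it, whereas inhibition means titrating down.
5. After subtracting the unstimulated vehicle baseline, I will calculate 1 − (IRS661 / vehicle) and 1 − (IRS661 / scramble). A mismatch means the control still influences my estimate.
6. Once they agree, I will take a conservative mean paired difference, d, and the standard deviation of those differences, s. For 80% power at a two-sided 5% level, I need about 7.85 × (s/d)² mice, which I will refine with a paired t-test power calculation.

Until then, any animal number I give her is provisional.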